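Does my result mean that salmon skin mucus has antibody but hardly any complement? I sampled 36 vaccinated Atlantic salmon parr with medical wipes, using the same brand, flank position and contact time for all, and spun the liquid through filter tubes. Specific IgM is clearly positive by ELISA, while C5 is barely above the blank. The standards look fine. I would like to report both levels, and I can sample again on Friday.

Reporting "hardly any C5" could mistake a collection loss for biology. Wipes tend to preserve IgM but retain C5, however consistently you use them. Gauze does the reverse, and cotton loses both. Evidence across brands is thin, so verify yours before Friday.

Scrape spare fish and split each sample among filter tubes containing wipe, gauze or nothing. Spin identically and assay together against standard curves. Recovery equals 100 × absorbent concentration / empty-filter concentration. Resample using whichever material gives high, consistent recovery for each protein, probably wipes for IgM and separate gauze for C5.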